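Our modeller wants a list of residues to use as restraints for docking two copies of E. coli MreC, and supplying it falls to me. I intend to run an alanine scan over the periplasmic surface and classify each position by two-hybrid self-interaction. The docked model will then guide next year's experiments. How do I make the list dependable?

The worst thing I could send is a list that rules out every position whose full-length mutant stays blue. With MreC, some of those same mutants lose signal once the domain is tested alone. Excluding them could steer the docking away from a real contact.

So I'll do the scan on residues 33–367, made in the cytoplasm without an anchor or export signal. Both reporter fusions will carry the alanine, and wild type and empty vectors will set the range of colour.

I can't turn white spots directly into restraints, either. Proteolysis or a bad fold would look identical on the plate, and my immunoblots will expose only proteolysis. Each candidate then goes into full-length, otherwise cysteine-free L108C MreC. After confirming that its phenotype survives the transfer, I'll crosslink with bismaleimidoethane and compare its dimer fraction with the parent's.

Since weak crosslinking can come from a reshaped dimer as well as a separated one, I'll supply the supported positions as soft restraints and leave the blue positions unrestrained.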